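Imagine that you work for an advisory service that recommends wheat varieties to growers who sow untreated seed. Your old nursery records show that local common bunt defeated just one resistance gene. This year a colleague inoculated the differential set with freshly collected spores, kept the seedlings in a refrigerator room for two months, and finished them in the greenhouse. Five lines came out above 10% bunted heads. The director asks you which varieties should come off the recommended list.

Those two months of steady refrigeration are what a bunt specialist would stop at. Seedlings treated that way and grown indoors can exceed 10% with resistance that still works on farms. You have changed both the spores and the environment, so you cannot conclude that the fungus has changed, and you cannot yet withdraw a variety.

Would good checks rescue the argument? No, because the extremes barely move. Even similar rankings can conceal different verdicts. Cold is our likeliest explanation, although the evidence is slim.

So take that same spore batch outside, and compare for yourself. Treat all differentials and both checks at 0.75 g per 100 g of seed. Sow in autumn into soil at 5–10 °C, with at least two randomized blocks and around 140 plants a plot, for two seasons. Find the percentage of heads showing any bunt, and distrust passes if fewer than half the susceptible heads are diseased.

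Reconsider varieties whose protection depends on genes that repeatedly exceed 10% there. Until then, tell the director that the new failures are unconfirmed.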